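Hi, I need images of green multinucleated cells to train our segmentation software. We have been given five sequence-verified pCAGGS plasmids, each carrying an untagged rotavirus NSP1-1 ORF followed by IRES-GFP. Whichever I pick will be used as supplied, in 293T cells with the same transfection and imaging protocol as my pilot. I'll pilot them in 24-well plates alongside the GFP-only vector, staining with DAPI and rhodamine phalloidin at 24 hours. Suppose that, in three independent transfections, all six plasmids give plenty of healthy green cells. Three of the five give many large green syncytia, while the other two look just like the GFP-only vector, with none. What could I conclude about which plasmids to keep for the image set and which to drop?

Your goal is a supply of green multinucleated cells, and the pilot uses the same plasmids, cells and protocol as the final image set. That makes it a direct test of what you need, provided the objects you see are really syncytia.

A large green patch only shows where GFP is, and 293T cells readily form clumps that could look like one cell. Failed division can also produce cells with a few nuclei. However, DAPI and phalloidin let you see many nuclei within one outline, with no cortical actin boundaries between them. Ordinary clumping and division errors should also appear with the GFP-only vector, so they are poor explanations for large syncytia seen repeatedly with just three plasmids.

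For the other two, plenty of healthy green cells argues against poor transfection or toxicity. It also makes it unlikely that syncytia formed and all detached, since you would expect to catch some intermediates or see cell loss. Three independent transfections make bad luck improbable.

Green fluorescence does not show that NSP1-1 accumulated or reached the membrane, because GFP is translated separately from the IRES. Those two proteins might be poorly made, slow to act, or functional only in another cell type. You therefore couldn't call them incapable of fusion. But none of those explanations would change your choice, because you will use the plasmids as supplied under these same conditions. Tagging or blotting them would answer a question you don't have.

On that result, I would keep the three that give syncytia and drop the other two, concluding only that they don't produce syncytia in your 293T protocol at 24 hours. When annotating, draw boundaries using phalloidin and DAPI alongside GFP, since fusion with untransfected neighbours can dilute the green signal and make real syncytia look dim. I would be very confident in that selection, and would start collecting images without further testing.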